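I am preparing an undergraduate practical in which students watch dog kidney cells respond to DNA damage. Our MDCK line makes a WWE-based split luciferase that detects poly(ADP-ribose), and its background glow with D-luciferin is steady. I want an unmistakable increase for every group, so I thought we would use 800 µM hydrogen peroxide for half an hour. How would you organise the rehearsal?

Spend it finding a gentler dose, because 800 µM may show your class no increase at all. Expect brightening between roughly 12.5 and 50 µM, with luminescence suppressed at higher concentrations.

That guide comes from one human line, so rehearse with vehicle and successive halvings from 200 to about 3 µM. Run MDCK cells with the nonbinding WWE R163A reporter alongside, normalising each line to its own vehicle mean. Give students a concentration short of the peak that brightens only the sensor. Wherever both lines fade, peroxide is disturbing the light readout itself.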